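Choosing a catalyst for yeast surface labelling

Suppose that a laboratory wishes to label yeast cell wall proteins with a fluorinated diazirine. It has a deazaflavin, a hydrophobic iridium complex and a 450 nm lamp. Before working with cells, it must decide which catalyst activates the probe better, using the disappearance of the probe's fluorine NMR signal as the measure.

The customary design puts both catalysts in 50% DMSO to dissolve the iridium, but this makes deazaflavin look weaker than it is. Light drives deazaflavin to oxidise DMSO to dimethyl sulfone, and the catalyst decays sooner in consequence. Assay it instead in phosphate-buffered saline, with only the roughly 2% DMSO that the stocks contribute. Leave the hydrophobic complex in the mixed solvent, matching concentrations and illumination. Where possible, examine both catalysts in both media, and let the medium nearest the intended use, here buffer, guide the choice.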